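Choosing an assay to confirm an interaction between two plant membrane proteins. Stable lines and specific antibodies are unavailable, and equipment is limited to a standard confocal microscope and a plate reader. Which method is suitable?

I'd use split luciferase complementation in Nicotiana benthamiana leaves, provided your plate reader measures luminescence. It needs no stable lines or specific antibodies, keeps the proteins in plant membranes, and is largely reversible, so it traps fewer chance encounters than BiFC.

1. Check the topology first, because both luciferase halves need to face the cytosol. Fuse the firefly NLuc and CLuc fragments to suitable ends, and make the swapped pair if possible.
2. Use fluorescent fusions on the confocal to confirm that both proteins reach the same membrane.
3. Infiltrate leaves of four- to five-week-old plants with each Agrobacterium strain at an OD600 of about 0.2 to 0.3, plus P19.
4. Include a known interacting pair and an unrelated protein from the same membrane, or ideally a non-binding mutant. Empty vectors alone are inadequate, since crowding in a membrane can produce signal. Put tests and controls on the same leaf, as expression varies greatly between leaves.
5. After two to three days, float 4 mm discs in a white 96-well plate with 100 microlitres of 1 mM D-luciferin. Leave them in the dark for ten minutes, then read for about one second per well.
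6. Sample at least six plants, average the discs from each, and repeat in three independent experiments. Check expression with commercial tag or luciferase antibodies if you can, since a negative control only counts if it is expressed.

For independent support, or if the reader lacks luminescence, use acceptor photobleaching FRET with GFP and mCherry. It works on a standard confocal and shows where the proteins associate, although movement can spoil measurements. Co-immunoprecipitation with commercial GFP beads is good if you can run westerns, but needs detergent optimisation. Yeast split ubiquitin is the fallback if expression in leaves is poor.

A positive luciferase result shows close proximity, so pair it with one of these and avoid claiming direct binding from it alone.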